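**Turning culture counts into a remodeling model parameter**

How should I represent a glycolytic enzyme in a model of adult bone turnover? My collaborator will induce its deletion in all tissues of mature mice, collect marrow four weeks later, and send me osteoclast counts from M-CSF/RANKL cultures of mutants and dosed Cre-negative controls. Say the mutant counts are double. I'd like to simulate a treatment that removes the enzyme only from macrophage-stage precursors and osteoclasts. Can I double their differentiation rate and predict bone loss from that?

These counts come from cells whose ancestors spent weeks without the enzyme, inside an animal that also lacked it elsewhere. They measure that marrow's osteoclast-forming capacity. Your simulation needs the effect of losing the enzyme from the macrophage stage onward. For some genes, whole-animal deletion raises the counts while deletion in macrophages leaves them detectably no different, so you could end up predicting bone loss from an effect your treatment wouldn't have.

Ask your collaborator for a second dataset from floxed mice never exposed to tamoxifen. Macrophages with and without CreERt2 should receive three days of 300 nM 4-hydroxytamoxifen or vehicle, then three days of recovery, in continuous M-CSF. After deletion is verified, they go into the same RANKL assay.

For each dataset, divide the treated Cre-positive mean by the treated Cre-negative mean. If both ratios show an increase, calibrate your simulated treatment to the one from deletion in culture. If only the whole-animal ratio does, keep the baseline differentiation rate. Without the second dataset, use the doubling only to describe marrow from the whole-body mutant.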